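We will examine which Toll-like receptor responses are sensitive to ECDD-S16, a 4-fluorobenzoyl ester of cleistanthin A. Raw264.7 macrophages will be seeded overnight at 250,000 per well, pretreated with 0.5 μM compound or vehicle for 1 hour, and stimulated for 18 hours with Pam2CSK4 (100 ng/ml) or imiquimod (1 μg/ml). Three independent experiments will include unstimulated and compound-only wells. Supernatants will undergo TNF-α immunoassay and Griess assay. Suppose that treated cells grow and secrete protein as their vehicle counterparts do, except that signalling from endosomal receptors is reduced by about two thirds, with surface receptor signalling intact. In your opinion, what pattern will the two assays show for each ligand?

Pam2CSK4 activates TLR2/TLR6 at the cell surface, whereas imiquimod activates endosomal TLR7. Cell killing could mimic suppression in both assays, but treated cells here grow and secrete normally, and cell loss would also lower the Pam2CSK4 response. Toxicity therefore would not explain a selective fall.

With Pam2CSK4, TNF-α and nitrite should rise about equally in compound-treated and vehicle wells. With imiquimod, the compound should lower both, to roughly a third of the vehicle response above baseline, although neither readout need track signalling exactly. Unstimulated and compound-only wells should stay near baseline. Both assays should thus show the imiquimod response suppressed and the Pam2CSK4 response preserved.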